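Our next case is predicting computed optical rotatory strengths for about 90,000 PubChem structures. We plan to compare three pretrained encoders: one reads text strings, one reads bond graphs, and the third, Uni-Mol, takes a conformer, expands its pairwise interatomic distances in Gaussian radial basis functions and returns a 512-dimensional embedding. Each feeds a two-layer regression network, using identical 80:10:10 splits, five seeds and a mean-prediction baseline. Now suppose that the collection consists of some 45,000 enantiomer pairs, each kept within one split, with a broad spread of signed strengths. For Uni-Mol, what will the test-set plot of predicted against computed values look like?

Uni-Mol's embedding is built from atom types and pairwise distances. Distances are convenient because they do not change when we translate or rotate a molecule, but they also do not change when we reflect it. A conformer and its mirror image have exactly the same distance matrix, and hence the same Gaussian features and the same 512 numbers. No regression network placed afterwards can recover the handedness.

We must then ask whether our target depends on what was lost. For an excitation energy it would not matter, since enantiomers share the same value. Rotatory strength, however, keeps its magnitude and reverses its sign on reflection. Each training pair therefore presents one input with two targets, +R and −R. If we predict p for both, their mean squared error is p² + R², which is smallest at p = 0. Because the whole collection is paired, there is no excess of one hand for the model to exploit, and even perfect knowledge of the magnitude would not help.

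We should therefore see a flat, horizontal band at a predicted value of about zero, stretching across the full range of computed strengths. The test R² will be about zero or slightly negative, and the error will match the mean-prediction baseline for all five seeds. If we generate the two enantiomers' conformers independently, their distances may differ somewhat, but this will only add scatter, without giving a dependable clue to the sign.

This outcome would tell us nothing about whether three-dimensional structure is useful for the task. To predict signed strengths, we need features that change under reflection, such as signed torsion angles or signed tetrahedral volumes. The text and graph encoders can likewise beat the baseline only if their inputs retain stereochemical labels, so we should give all three access to handedness before ranking them.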